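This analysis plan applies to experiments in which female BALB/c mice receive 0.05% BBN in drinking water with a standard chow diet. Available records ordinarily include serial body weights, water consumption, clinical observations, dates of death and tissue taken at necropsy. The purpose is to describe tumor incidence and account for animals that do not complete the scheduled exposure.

Under these conditions, the dominant cancer is invasive urothelial carcinoma of the renal pelvis or ureter. It affects around 85–90% of evaluable mice by 17–20 weeks, while bladder cancer affects about a fifth or less. Deaths before week 20 are common, and examining only bladders would disguise them as nonspecific toxicity.

Upper tract carcinoma will accordingly be the working diagnosis for weight loss or death. It will be confirmed by invasion on histology together with normal water consumption. Other causes will be investigated when either is absent.

Necropsy will take place near week 17, or at earlier death or euthanasia. Both renal pelves, the full length of both ureters and the bladder will always be sectioned.

Sites will be tabulated separately. Upper tract incidence will equal (left-positive + right-positive − bilateral) divided by mice examined. Bounds will count unexamined deaths first as negative and then as positive.

Diet will be held constant and reported, since it can shift the tumor site. The expected rates have a narrow evidence base, so a local pilot will check them.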